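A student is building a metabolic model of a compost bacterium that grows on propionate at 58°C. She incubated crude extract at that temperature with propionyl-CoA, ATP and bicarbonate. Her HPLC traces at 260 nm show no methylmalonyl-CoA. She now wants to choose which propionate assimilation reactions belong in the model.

**1. How can such traces arise?**
Hot extract can hydrolyze methylmalonyl-CoA faster than it accumulates. The released methylmalonate is invisible at 260 nm, so an active carboxylase can look absent.

**2. Would measuring succinate settle her choice?**
No. Hydrolysis can remove the product before any downstream enzyme acts.

**3. What should she do before excluding carboxylation?**
She should repeat the incubation with [¹³C]bicarbonate, silylate dried samples, and measure [¹³C]methylmalonate by GC-MS, subtracting natural isotope abundance. Label that rises with time and requires ATP and propionyl-CoA supports keeping the reaction.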